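Quantifying proximity ligation when proteins cluster

In proximity ligation assays (PLA) of endogenous STIM1 and Orai1 in cultured cells, store depletion can enlarge spots without detectably increasing their number. Counting alone can therefore miss a real response. Results differ between labs for unknown reasons: counts can also rise about threefold and reveal knockout effects.

In SH-SY5Y cells given 1 µM thapsigargin for five minutes in calcium-free HBSS, spot area detects a response that counting misses, and the enlargement reflects activation of the STIM1–Orai1 pathway. The flat count rests on thin data, so a modest rise remains possible. New protein pairs may crowd together until their signals merge, or manual counting may simply miss additional spots.

With any proteins, signals too close to resolve count as one, so a flat count need not mean unchanged association. However, even for STIM1 and Orai1, area shouldn't be assumed to be the better readout, particularly with other antibodies or stimulation times. Whenever proteins cluster, measure area and intensity alongside count. All three come from the same images, so this costs only analysis time.

Check which works in your system before the main experiment. Process resting, stimulated and single-antibody controls together, ideally in three independent experiments, and see which measure most reproducibly separates resting from stimulated cells. If none responds, check the stimulus, antibodies and signal saturation before concluding that association is unchanged.

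A workable recipe uses mouse anti-Orai1 at 1:500 and rabbit anti-STIM1 at 1:1000, confocal imaging with a 60× oil objective, and particle analysis in Fiji. Adjust the dilutions for your own antibodies. Where possible, compare the result with a functional measure such as calcium entry.

Keep images unsaturated and amplification times identical. As unvalidated starting settings, use one threshold per experiment and avoid watershed splitting or tight size and shape filters, which could split or discard enlarged spots. Calculate each cell's mean spot area as total spot area divided by spot number, and confirm that your conclusion survives modest threshold changes. Treat area as a relative index of proximity rather than a number of complexes.

Counting is right when spots are sparse, well separated and constant in size and brightness across conditions, or when your controls show that it captures the response over the range you study. It also suffices for showing that signal exceeds nearly blank antibody controls.

If count separates your controls most reproducibly, make it the primary readout. If area or intensity does better, use that instead. If they perform similarly, choose one before the main experiment, and in every case report all three.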